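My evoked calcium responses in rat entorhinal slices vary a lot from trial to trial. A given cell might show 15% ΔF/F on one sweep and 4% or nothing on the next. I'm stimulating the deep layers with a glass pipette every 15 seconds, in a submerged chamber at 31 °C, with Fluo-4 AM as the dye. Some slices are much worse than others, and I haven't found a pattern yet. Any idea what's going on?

Most likely your cells are near spike threshold. Somatic Fluo-4 mainly reports spikes, so nothing, 4% and 15% could be zero, one and several. Variable recruitment of the recurrent deep-layer network comes next, then pipette drift or clogging.

Check your existing sweeps. If cells fluctuate independently, suspect threshold, and run a current series in each slice, working at about 1.5 times threshold. If they rise and fall together, suspect the network, and try 4 mM calcium and 4 mM magnesium, adding 50 µM D-APV if needed. If responses fade or drop abruptly, check the pipette, bath level and isolator compliance.

Should it persist, record cell-attached while imaging. Varying signals with identical spike counts point to focus or dye problems.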